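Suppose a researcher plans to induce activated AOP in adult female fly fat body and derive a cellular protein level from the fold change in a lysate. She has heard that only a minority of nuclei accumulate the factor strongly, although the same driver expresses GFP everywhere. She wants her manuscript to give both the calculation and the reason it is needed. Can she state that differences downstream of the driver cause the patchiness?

She can call that the likeliest explanation, while allowing that persistent GFP might smooth over a driver whose activity rises and falls. She can say outright that GFP is uniform while roughly a quarter of nuclei accumulate AOP strongly.

The calculation follows from mixing. Take cells of similar size and baseline. Let a fraction f reach R times baseline and the rest reach r times baseline. Lysis pools them, giving the bulk ratio

B = fR + (1 − f)r.

Rearranging gives R = [B − (1 − f)r]/f. Provided the rest are unchanged, R − 1 = (B − 1)/f, so with a quarter responding, their increase is four times the bulk increase.

Neither the lysate nor GFP supplies f. She must immunostain AOP in several matched induced and uninduced animals, score every DAPI-marked nucleus, and vary the cutoff. She should publish B as a tissue average with f, adding R only where the responders' whole-cell intensities, relative to controls, bear it out.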